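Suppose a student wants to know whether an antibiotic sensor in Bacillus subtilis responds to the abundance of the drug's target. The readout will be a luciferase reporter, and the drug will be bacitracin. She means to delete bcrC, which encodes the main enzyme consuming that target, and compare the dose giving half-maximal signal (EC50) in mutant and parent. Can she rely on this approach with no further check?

**1. Is deletion a sound choice here?**

Yes. B. subtilis survives without BcrC because it has a second phosphatase for the target, undecaprenyl pyrophosphate. Deletion lowers the bacitracin EC50 about a hundredfold and leaves responses to lipid II binders detectably no different. A buildup of target is the probable reason, though deletion does not measure the pool.

**2. Would inducing an extra bcrC copy do equally well?**

No. That leaves less than half the signal at high bacitracin doses, but the EC50 does not move and responses to drugs with another target decline as well. Growth and viability stay normal, so nothing about the culture warns her.

**3. Can she skip the controls?**

No, because laboratories disagree in their results, and she needs to see the pattern in her own strains. She should run triplicate dose series of bacitracin and mersacidin, with drug-free wells, scale each curve from 0 to 100%, and compare fitted EC50 values alongside raw signals. If the sensor regulates its own production, she should repeat this with it under an independent promoter. She should conclude in favour of target dependence if only the bacitracin curve shifts.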